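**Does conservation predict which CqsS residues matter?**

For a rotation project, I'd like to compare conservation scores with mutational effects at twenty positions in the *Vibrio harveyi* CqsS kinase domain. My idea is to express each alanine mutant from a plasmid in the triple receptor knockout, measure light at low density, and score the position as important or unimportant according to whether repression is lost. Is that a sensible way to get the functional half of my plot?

**Best answer**

Your "unimportant" group would mix healthy enzymes with damaged ones. Light picks out kinase-dead mutants such as N316A, but H324A and S374A repress completely in this setup even though their autophosphorylation in vitro is greatly reduced. If conserved positions behave like those two, your plot will understate the link between conservation and enzyme function.

Keep the light assay, and add a direct test for all the dark mutants. Purify them with wild type and N316A, give equal amounts of protein the same incubation with [γ-32P]ATP, and compare the labeled bands across independent gels. Blot the bright mutants too, because failure to make the receptor also gives light.

Then use three classes: expressed but nonrepressing, repressing but impaired in vitro, and normal in both assays. I would stick to categories, since even the known defects rest on repeatable bands without rate measurements, and purified protein does not tell you activity inside cells.

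If you can't manage that much membrane-protein purification, study fewer positions. Leave any dark mutant you haven't assayed unclassified.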